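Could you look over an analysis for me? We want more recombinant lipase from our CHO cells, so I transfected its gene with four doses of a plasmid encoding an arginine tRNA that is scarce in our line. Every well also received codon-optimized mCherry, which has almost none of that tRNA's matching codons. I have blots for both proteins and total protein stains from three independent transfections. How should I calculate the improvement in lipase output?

Most people would first divide lipase by mCherry, but extra tRNA can raise even a reporter that nearly lacks its codon. Optimized GFP behaves this way with tRNA-Thr(UGU) in HEK293 cells. Whether your combination does needs testing, because decoding rules cannot settle it.

Divide each lipase band by its lane's total protein, then by the corresponding zero-dose ratio, and average your transfections. Analyze mCherry identically as a second outcome, and titrate it without lipase too. Accept it as a normalizer only if it stays flat, since a doubling would halve your apparent fold change.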